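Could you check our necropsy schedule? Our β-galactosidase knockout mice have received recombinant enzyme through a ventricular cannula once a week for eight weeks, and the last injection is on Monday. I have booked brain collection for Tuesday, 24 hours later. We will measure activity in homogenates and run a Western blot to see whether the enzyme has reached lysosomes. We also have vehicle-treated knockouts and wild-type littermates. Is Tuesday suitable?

Yes, keep Tuesday. Next-day collection causes trouble when you give a single ventricular dose and then look for activity in neurons by staining. At that point the stain can lie mainly around vessels, with neurons taking about two days to turn positive, so a successful delivery can look like a failure.

Your mice have been dosed for eight weeks. Enzyme from the earlier injections has had ample time to enter cells and be processed, and with repeated dosing the mature form is detectable 24 hours after the final injection. Your measurements do not need an extra day.

Collect all groups on the same schedule, dissect matching regions and freeze them promptly. Normalize activity to total protein, using the vehicle group for background and the wild types for the normal level. On the blot, include a lane of the injected precursor and look for a band about 20 kDa smaller in treated brain. If that mature band predominates, it supports lysosomal arrival. Report this for the tissue as a whole, since homogenates cannot identify cell types.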